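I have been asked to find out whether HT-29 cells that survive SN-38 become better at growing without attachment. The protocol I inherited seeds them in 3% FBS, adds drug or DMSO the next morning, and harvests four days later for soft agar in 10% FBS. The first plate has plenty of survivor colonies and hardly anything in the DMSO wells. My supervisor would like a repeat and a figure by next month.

Why would untreated HT-29 barely grow, when the line normally forms colonies in agar? These cells spent five days in 3% serum before harvest. That history can suppress colony formation, and I cannot count on 10% serum in the gel to rescue it. An exact repeat could reproduce a weak baseline and make it look like a drug-induced gain. Using only a full-serum control could hide a real drug effect, so I need both controls.

1. I will pilot untreated cells after five days in 3% or 10% FBS and use the counts to choose density and imaging. The evidence for suppression is qualitative and limited to one line. If my two precultures perform alike, the original pair will do.
2. Otherwise, I will run DMSO and SN-38 at both serum levels. Each flask will stay at its assigned level from seeding, with attachment and any recovery time matched.
3. I will harvest everything identically into 10% FBS and count viable cells three times. Large, granular survivors stay in, because they may contribute many colonies.
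4. I will plate triplicates in a 96-well plate, starting with 5,000 viable cells in 100 µL of 0.35% low-melting agarose over 50 µL of 1% agarose. Both layers get 10% FBS.
5. On day 14, I will calculate efficiency as colonies divided by viable cells plated, then take SN-38 minus DMSO at each serum level. A ratio to nearly empty wells would be unstable.

I will read the 10% DMSO wells first. If they grow and viable 3% controls do not, the assay works and preculture lowered the baseline. If both fail, I need to examine viability, the gel, and our stock's competence.

Should survivors beat only the 3% control, my legend will claim increased growth under that condition, possibly through preservation or restoration of an existing ability. An increase at both levels would support a broader gain.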